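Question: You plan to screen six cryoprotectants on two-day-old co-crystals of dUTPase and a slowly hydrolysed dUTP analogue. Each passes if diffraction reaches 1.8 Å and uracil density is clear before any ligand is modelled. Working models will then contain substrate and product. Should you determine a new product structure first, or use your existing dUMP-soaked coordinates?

Model answer: Borrowed coordinates impose a shape, and a wrong shape distorts whatever is fitted around it. Force-probe analysis of arteries, for instance, reports a coat thickness even on bare patches, because its model presumes a coat. Here, soaked dUMP can miss the inverted phosphate pose of product formed in place, leaving a peak that suggests an intermediate. Interpreting that peak would require a reference from fully aged analogue co-crystals.

However, the error must pass through the ligand model to do harm. Resolution and uracil density are both scored before that model exists, so no phosphate pose can change which cryoprotectant passes. Use the existing soaked coordinates and run the screen.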